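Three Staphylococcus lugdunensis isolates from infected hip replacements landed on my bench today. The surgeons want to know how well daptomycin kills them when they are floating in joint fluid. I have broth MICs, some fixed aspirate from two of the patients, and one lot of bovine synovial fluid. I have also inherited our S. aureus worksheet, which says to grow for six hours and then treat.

I should choose the aggregate sizes I want to model, then find out when these isolates reach them. The worksheet's six hours stands in for a size: shaken S. aureus forms 5–30 µm aggregates by about then and visible clumps by about nine hours. S. lugdunensis may stay smaller, so copying the clock could disguise a size effect as a species difference. Evidence for this species is sparse, and even S. aureus results differ among labs, so I need my own check.

First I'll inspect each whole aspirate, since a small aliquot could miss clumps. Then I'll stain with SYTO 9 and measure widest spans on the confocal to set my target.

Next comes a pilot of each isolate in the actual plates and fluid, at 10^5 CFU/ml, 37°C and 200 rpm, with images before, at and well after six hours.

I'll dose one set when most cells are in the microscopic target range, starting over with less incubation if clumps show. A second set will wait for visible clumps, which may respond differently. If none form, I'll say so and limit my conclusion. Both get an equal volume of double-strength daptomycin in synovial fluid. Poor killing can't be my sign of readiness, because killing is what I'm measuring.

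At dosing I'll count parallel wells after 5 minutes of bath sonication and 30 minutes of proteinase K at 100 µg/ml and 37°C. A Gram stain will confirm dispersal, and a resazurin standard curve will cross-check the counts. That load sets the inoculum for two comparators, calcium-supplemented broth and synovial fluid dosed at inoculation.

After 24 hours I'll centrifuge, read MICs, disperse again and plate for 99.9% killing relative to the dosing load. The surgeons will get results labelled by size, with a reminder that they don't cover biofilm on the implant.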